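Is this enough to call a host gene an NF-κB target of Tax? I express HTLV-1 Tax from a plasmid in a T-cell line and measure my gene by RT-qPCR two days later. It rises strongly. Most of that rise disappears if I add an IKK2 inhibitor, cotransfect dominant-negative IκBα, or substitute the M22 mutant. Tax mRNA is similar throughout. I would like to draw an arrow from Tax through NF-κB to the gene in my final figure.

You first need a comparison at equal Tax protein. In T cells, NF-κB activity helps keep Tax stable, so all three of your treatments can deplete it. A gene that Tax induces by some other route would then drop in all three as well. Steady Tax mRNA cannot exclude this, and neither can an NF-κB-independent promoter, normal CREB reporter activity or good mutant expression in 293T cells.

Results differ between labs, and the evidence comes from a few cultured lines, so find out whether it happens in yours.

1. Quantify Tax in every condition by western blot, within the linear range. Use the cultures and harvest time that supply your target RNA. This step matters most, and if Tax protein is unchanged, the concern does not apply.
2. Compare the protein with Tax mRNA. A larger loss of protein suggests a post-transcriptional effect, and a cycloheximide chase can test stability.
3. If Tax has fallen, transfect decreasing amounts of wild-type plasmid into uninhibited cells, holding total DNA constant with empty vector. Plot target fold change against measured Tax protein.
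4. For each inhibited or mutant sample, read off the fold change expected at its Tax level. Calculate the fraction of induction retained as (observed fold change − 1) / (expected fold change − 1). Simply dividing by the Tax signal is unsafe because the response may be nonlinear.
5. Interpret a value near one as meaning that Tax loss could explain your result. A value well below one supports an additional role for NF-κB. If expected induction is near baseline, the test cannot tell you either way.
6. Cross-check with a short inhibitor time course, asking whether nascent target RNA falls before Tax does.

Leave the arrow out for now. Write that blocking NF-κB reduced induction, which could reflect less downstream signaling, less Tax protein, or both.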